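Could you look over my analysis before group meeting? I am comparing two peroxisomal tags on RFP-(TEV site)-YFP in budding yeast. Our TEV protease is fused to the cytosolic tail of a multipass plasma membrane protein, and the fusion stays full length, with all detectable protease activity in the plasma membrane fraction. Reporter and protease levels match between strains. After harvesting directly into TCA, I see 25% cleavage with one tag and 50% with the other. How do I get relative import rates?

Use your band ratios. They mislead when soluble TEV can ride into peroxisomes on the reporter and cut there, in which case you would need to image where the released RFP ends up. Your protease stays anchored in the plasma membrane, so import ends the exposure.

For each cleaved fraction c, calculate k_import/k_cut = (1 − c)/c. You get 3 and 1. Since protease levels match, the less-cleaved tag imports roughly three times as fast. Repeat with independent cultures, keep the bands unsaturated, and present that ratio with its spread.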